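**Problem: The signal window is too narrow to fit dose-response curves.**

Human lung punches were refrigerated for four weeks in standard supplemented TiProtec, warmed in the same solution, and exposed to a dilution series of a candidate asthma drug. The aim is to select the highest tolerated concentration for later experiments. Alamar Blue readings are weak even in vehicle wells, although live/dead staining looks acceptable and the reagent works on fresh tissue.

**Remedy:** Store the next batch without deferoxamine and LK 614. These iron chelators barely affect metabolism at two weeks, but can lower it about twofold by three and fivefold by four. Membrane staining misses the loss, and normalizing to vehicle cannot restore the window. As supporting evidence is slim, confirm with donor-matched punches in both formulations after your full storage and rewarming, using 100 × (stored − blank) / (fresh − blank). Repeat the curves in whichever preserves more activity before selecting a dose.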